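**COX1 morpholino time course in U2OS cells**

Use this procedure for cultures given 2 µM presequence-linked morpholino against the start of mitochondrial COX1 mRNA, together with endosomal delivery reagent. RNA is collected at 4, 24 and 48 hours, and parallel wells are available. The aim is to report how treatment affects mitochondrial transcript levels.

1. Label new mitochondrial proteins under emetine, because RNA levels cannot establish silencing.
2. Calculate 2^(−ΔΔCt) against nuclear and untargeted mitochondrial references. COX1 mRNA can fall quickly and steeply without morpholino cleavage, so do not dismiss selective loss as toxicity.
3. Include a morpholino binding around nucleotide 200. It should spare synthesis and RNA, separating binding from blocking.
4. Measure each target in intact cells, because transcripts differ and isolated mitochondria show no loss.
5. Treat impaired translation as a proposed cause and check it here, because labs' ribosome inhibitor results conflict.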